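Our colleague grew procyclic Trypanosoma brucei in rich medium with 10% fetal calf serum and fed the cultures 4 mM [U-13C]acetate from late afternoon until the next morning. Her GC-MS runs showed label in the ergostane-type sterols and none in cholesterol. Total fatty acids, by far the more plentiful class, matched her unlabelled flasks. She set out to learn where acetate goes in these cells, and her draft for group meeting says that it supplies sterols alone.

The usual approach is to rank products by enrichment, and its flaw is that enrichment depends on how much unlabelled material surrounds the new carbon. Her fatty acids probably outweigh her sterols five- to tenfold. The same amount of acetate entering both could therefore stand out in sterols and be lost in the natural 13C signal of fatty acids. Their abundance is no promise of heavier labelling, since these cells scavenge lipid. In fact, serum-grown procyclics can put similar amounts of acetate into both classes while giving just her pattern.

I would ask for the following before she keeps that sentence.

1. She should estimate each pool's excess enrichment as tracer carbon incorporated over total carbon, using independent figures for both. A value near the scatter of her unlabelled flasks calls for 14C, which has almost no background.
2. She should label about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate, with glucose, threonine and leucine matched throughout.
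3. The extracted lipids need an hour at 80°C in methanol and sulfuric acid (40:1), followed by thin-layer chromatography and counting of the methyl ester and sterol bands.
4. Band dpm divided by the medium's dpm per nmol of total acetate gives nmol retained, which she should express per hour per 10^8 cells. This excludes carbon lost in the pathway and synthesis from other sources.
5. Parallel 13C flasks should identify the sterols being made, with one plot per species. Blank cholesterol and labelled endogenous sterols are the right controls.

For now, her fatty acid enrichment is below detection. Multiplying its insignificant excess by pool size would only magnify noise, so she should calculate an upper bound and set the radiolabel value against it. Dilution has not been directly established as the whole cause, and she could probe it with delipidated serum or longer labelling.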